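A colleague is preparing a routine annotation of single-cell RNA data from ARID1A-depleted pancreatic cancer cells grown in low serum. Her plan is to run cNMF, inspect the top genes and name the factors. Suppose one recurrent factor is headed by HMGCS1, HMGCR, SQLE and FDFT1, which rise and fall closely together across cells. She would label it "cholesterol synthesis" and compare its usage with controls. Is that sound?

Her plan is sound. Naming a recurrent factor is unsafe in ARID1A-depleted pancreatic cancer cells when its genes lack a dominant pathway and barely covary, because that pattern holds real signal without identifying a common state. Here the leading genes encode enzymes of one pathway and are closely coexpressed. The factor is therefore a coherent program, and the conventional reading applies. She should label it "cholesterol synthesis" and proceed with the usage comparison between depleted and control cultures.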